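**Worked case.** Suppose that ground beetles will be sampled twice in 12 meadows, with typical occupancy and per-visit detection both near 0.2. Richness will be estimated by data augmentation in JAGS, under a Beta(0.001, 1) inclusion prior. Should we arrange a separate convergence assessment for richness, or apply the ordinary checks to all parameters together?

Richness here is a sum of switches, each movable only when all its dependent states are empty. Such sums can stall, probably because that condition is rare with many well-occupied sites. In nearly complete surveys, R-hat for richness can then exceed 1.5 even after very long runs.

This survey, however, misses a typical species with probability [1 − 0.2(1 − 0.8²)]^12, or about 0.4. It is far from complete, and indicators generally mix adequately with data so sparse.

Take the second course. Run several chains and check richness along with everything else. Expect a wide and possibly inflated estimate even after convergence, and present it as evidence that beetles may have been missed, without treating it as a dependable count.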